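When does a marker identify only what its name promises? In Listeria typing, one PCR band pattern is read as serotype 1/2b. Some other serotypes have gained or lost marker genes and give identical bands, so 1/2b is overcounted however often the test is repeated.

In stool from people with short bowel syndrome, several genes taken to indicate bile acid conversion appear even where little occurs. Bacteria without the pathway probably contribute similar genes, making the capacity seem common.

Both markers appear to take in populations besides the intended one.

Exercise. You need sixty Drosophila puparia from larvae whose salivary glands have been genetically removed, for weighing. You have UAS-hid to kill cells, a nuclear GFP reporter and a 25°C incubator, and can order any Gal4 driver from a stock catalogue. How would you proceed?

Solution. The driver will be your sole marker, so its entire range matters. Extra tissues, like the extra bacteria, would be treated as the target, making gland removal seem deadlier than it is. The obvious purchases, AB1, C147, T155 and 34B, all give no surviving larvae with hid, probably for this reason.

Order GawB-derived hsp70-Gal4, which is active in larval glands without heat shock. Confirm gland-only GFP in every instar before introducing hid. Keep animals below 30°C to prevent widespread induction, and feed fresh, moist yeast paste. In a pilot, verify gland loss and measure the fraction p that pupariates. Then start at least 60/p hatchlings, using the lower confidence limit for p.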